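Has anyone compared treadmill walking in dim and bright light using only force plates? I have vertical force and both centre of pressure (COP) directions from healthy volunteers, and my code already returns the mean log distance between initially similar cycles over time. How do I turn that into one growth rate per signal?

Plot each curve, y, to its plateau and fit between the first crossings of y(0) + 0.1R and y(0) + 0.9R, where R = max(y) − y(0). That slope is your rate.

A single step or stride window would sample different parts of your three curves. Expect the steep section to last around 0.5–0.75 stride for vertical force, 1.5–2 for mediolateral COP and longer for anteroposterior COP, even though that signal repeats every step. These are rough visual timings, so check that your lines follow the steep section rather than a long, slow tail.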